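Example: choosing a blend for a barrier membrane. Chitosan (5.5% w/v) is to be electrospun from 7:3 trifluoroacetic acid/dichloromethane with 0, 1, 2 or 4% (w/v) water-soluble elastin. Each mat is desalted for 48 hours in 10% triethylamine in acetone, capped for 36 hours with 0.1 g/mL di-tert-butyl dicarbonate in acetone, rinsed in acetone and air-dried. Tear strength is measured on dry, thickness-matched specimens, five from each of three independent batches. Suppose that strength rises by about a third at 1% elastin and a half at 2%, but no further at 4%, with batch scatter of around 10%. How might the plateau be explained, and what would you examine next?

Your treatment was designed for chitosan, and relies on the polymer staying insoluble while trifluoroacetate is removed and amines are capped. Water-soluble elastin might seem liable to wash out, which could flatten the response. However, acetone precipitates proteins, and none of your baths is aqueous, so loss of most of the extra elastin is unlikely. Capping may modify its few free amines, but should not remove it.

The blend itself changes much more. Elastin makes up about 15%, 27% and 42% of the polymer, while total solids rise from 5.5% to 9.5%. Moderate additions could improve fibre bonding and deformation before tearing, whereas larger ones dilute the load-bearing chitosan or separate into weak domains. Higher solids can also alter fibre diameter and packing, which matching thickness does not control.

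I would read this as a real levelling off, most likely because the bonding benefit saturates as chitosan is diluted, although 10% scatter could hide a small further gain. Take 2% forward. Next, compare fibre diameter, junctions and torn edges by SEM, measure mass per area, and confirm composition by amino acid analysis. Then test wet tear strength and elastin retention in saline, where uncrosslinked elastin really could leach.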